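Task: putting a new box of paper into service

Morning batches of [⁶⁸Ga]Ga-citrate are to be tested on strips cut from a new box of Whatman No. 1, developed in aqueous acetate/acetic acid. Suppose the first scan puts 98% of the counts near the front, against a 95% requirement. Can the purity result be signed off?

**Possible fault:** Free ⁶⁸Ga can form a second peak underneath the product on these strips, so 98% may be too high. Some labs see this and others do not.

**Test:** Develop generator eluate and product on individual strips from the new box, keeping your normal buffer and spotting.

**Action:** If the eluate leaves the product zone clear, sign off the result. If it enters that zone, change to iTLC-SG in acetate (1.36 g sodium acetate and 0.58 mL acetic acid in 100 mL water), rerun both controls and retest the batch.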